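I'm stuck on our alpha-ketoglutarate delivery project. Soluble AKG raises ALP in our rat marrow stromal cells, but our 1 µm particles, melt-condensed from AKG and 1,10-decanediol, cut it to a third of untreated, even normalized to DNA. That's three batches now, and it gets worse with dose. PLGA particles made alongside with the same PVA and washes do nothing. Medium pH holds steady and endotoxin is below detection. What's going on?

My best bet is the decanediol. Hydrolysis releases one diol per AKG, and uptake may concentrate this fatty alcohol and its oligomers inside cells. Your PLGA control doesn't test that.

Remake the polymer with 1,8-octanediol (equimolar with AKG, 120 °C, vacuum, 36 hours). It's more water-soluble and better tolerated, so those particles should raise ALP, but titrate them in your cells.

My next suspects would be leftover monomer or short oligomers, which reprecipitation should reduce, then excessive intracellular AKG, which would call for a lower dose.

Run both diols across the range your particles could release, with and without soluble AKG, measuring ALP and viability. Alongside, test particle-conditioned medium and particles from reprecipitated polymer. Suppression by conditioned medium implicates something leaching, though a negative result with it or free diol won't exclude intracellular release. Spike particles into untreated lysate too, to exclude assay interference.

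If octanediol particles also fail, encapsulate calcium AKG in your PLGA.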